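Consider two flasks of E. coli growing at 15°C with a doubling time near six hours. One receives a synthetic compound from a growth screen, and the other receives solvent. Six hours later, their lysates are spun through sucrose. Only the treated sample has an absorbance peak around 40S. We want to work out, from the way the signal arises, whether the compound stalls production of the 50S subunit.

A hasty assignment of "50S precursor" would mistake sedimentation for identity. Sedimentation depends on mass and shape, so unfinished and damaged particles can travel together. Absorbance counts both:

A260 at 40S = precursor signal + other particle signal.

The second term cannot be assumed to be zero. Even vancomycin, a cell-wall drug, can generate a 40S particle over one doubling at this temperature. Support is limited and lysis is only a suspected cause, so include a vancomycin flask at each harvest.

One measurement cannot determine two unknowns, but the origin of precursors supplies three further tests.

1. Precursors are made from new RNA. Therefore, add [14C]-uridine with the compound and sample near 4 minutes, 55 minutes and 6 hours. Stalled intermediates should collect label early, while an exclusively late peak may reflect damage.
2. Precursors are still being worked on. Therefore, seek unprocessed 23S rRNA by primer extension and factors such as DeaD by mass spectrometry, relative to matching solvent fractions.
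3. Productive precursors become subunits. Therefore, wash out the compound, add 1000-fold excess unlabeled uridine and follow label into 50S and 70S for about three hours, beside a solvent chase.

Agreement among these tests justifies the assignment.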